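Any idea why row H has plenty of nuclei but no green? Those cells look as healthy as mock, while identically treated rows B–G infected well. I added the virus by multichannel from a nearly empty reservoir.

Row H almost certainly got little or no virus. In a nearly empty reservoir, the liquid pulls away from one end, so the end tip draws air while the others fill normally. A loose tip on that channel would do the same. Healthy cells with no green fit a missed inoculum, whereas edge evaporation would usually give stressed cells or reduced infection rather than none.

If the plate is still live, look from the side for a lower volume in row H. You can also pipette some dye with freshly seated tips. If all channels deliver equally from a full reservoir, the pipette is fine, but if that channel still comes up short, have its seal checked.

Exclude row H as a dispensing failure and use B to G, provided you still have the controls you need. Compare G with the other rows first, since the neighbouring tip may have been partly filled. I wouldn't add virus to H now, because its timing would no longer match.

Next time, make 10 to 20% extra inoculum plus the reservoir's dead volume, and glance across the tips after each aspiration. When virus is scarce, use a low-volume V-bottom reservoir or aliquot it into a PCR strip, so that each tip has its own supply.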